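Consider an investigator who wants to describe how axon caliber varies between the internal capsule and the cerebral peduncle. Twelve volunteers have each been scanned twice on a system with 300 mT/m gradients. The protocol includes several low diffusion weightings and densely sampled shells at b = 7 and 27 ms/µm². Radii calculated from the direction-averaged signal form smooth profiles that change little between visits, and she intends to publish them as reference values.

The two strong shells contain a second radius estimate that she has not used. It tests the single-cylinder assumption, which rescanning cannot do because model errors recur at every visit.

Fit sixth-order spherical harmonics with a Rician likelihood. The zeroth- and second-order norms, divided by the unweighted signal, are the spherical mean (SM) and spherical variance (SV). Pool coherent segments until SNR reaches about 100, since noise inflates SV.

Insert y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) separately into r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Here κ = 7γ²G²δ/(48D₀) for gyromagnetic ratio γ, gradient amplitude G, pulse duration δ, and D₀ ≈ 2.5 µm²/ms. The low shells supply the axonal parallel diffusivity D∥.

A purely axonal signal should yield radii that agree about as well as repeat scans. An offset that survives plausible diffusivities suggests additional signal. Glia are a possible, unproven source: their somas drop out of SV, but their thick processes can raise both radii, generally the SM radius more. In that event, both profiles should be published as effective MR radii.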